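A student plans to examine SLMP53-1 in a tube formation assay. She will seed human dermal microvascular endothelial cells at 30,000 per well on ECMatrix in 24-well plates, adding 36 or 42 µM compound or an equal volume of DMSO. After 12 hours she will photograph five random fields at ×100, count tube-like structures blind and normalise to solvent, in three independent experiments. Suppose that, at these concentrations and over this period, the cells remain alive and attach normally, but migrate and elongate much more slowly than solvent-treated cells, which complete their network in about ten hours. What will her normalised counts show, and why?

Tube formation assays were developed with endothelial cells, typically from umbilical vein, on basement membrane gel. They rely on living cells attaching, moving and elongating into cords, with little need for division over 12 hours. Dermal microvascular cells have these properties, and the completed solvent network shows that the matrix and seeding density are adequate.

Poisoning could also reduce counts, but would require substantial death or detachment within the assay. These cells remain alive and attach normally, so that explanation does not apply.

Timing could hide a delay if treated cells caught up after the controls finished. However, imaging only two hours after completion allows cells roughly 20% slower to catch up, and these are much slower. Most should remain rounded or form short stubs, which a consistent definition of a tube as a cord joining two nodes will exclude.

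Her normalised counts should therefore fall well below the solvent value of 100% at both concentrations, because too few cells meet and extend connections in time. The doses are so close that they may be indistinguishable. This would be genuine inhibition of network formation through impaired migration and elongation, although one time point cannot distinguish delay from permanent blockade.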